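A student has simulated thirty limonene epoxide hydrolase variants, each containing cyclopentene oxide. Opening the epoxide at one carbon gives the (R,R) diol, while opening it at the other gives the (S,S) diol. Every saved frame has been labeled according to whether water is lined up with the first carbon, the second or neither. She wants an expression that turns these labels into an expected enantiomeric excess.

Begin with how frames accumulate. At equilibrium, a trajectory visits each pose in proportion to its probability. If N₁ of N frames are ready for the first attack, that pose has probability N₁/N.

Provided poses interconvert faster than they react, the rate of that route is proportional to k₁N₁/N, where k₁ describes the remaining climb to the transition state. The product ratio is therefore k₁N₁/(k₂N₂).

The frames say nothing about k₁/k₂, so we must decide whether it is near one. Bulky or conjugating substituents on the reacting carbons can push it far from one, apparently through late clashes and orbital alignment. Extra sampling cannot recover that factor, and one would compare both transition states in a large DFT cluster model.

Cyclopentene oxide, however, is small and saturated, with only methylene groups flanking the epoxide. Taking k₁ ≈ k₂ is reasonable for screening, which gives

ee ≈ (N₁ − N₂)/(N₁ + N₂).

The student should apply this expression to each variant, check agreement between independent runs, and measure the leading candidates.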